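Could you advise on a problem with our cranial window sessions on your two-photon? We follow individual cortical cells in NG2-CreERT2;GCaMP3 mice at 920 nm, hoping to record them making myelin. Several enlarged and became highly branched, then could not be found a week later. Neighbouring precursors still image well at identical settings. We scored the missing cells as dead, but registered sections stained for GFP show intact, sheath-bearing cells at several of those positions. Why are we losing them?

Most likely they are differentiating and becoming too dim to see. GCaMP3 is faint at resting calcium, and in this line it can fade further as oligodendrocytes mature, though the reason is uncertain. Anti-GFP detects the protein even when it barely fluoresces, and the bright neighbours argue against window deterioration.

Rescore missing cells as "lost to imaging", or as differentiated where registration confirms it, ideally with ASPA and MBP staining. Some may really have died, as many premyelinating cells do.

Next time, add a Cre-dependent tdTomato reporter, imaged around 1000–1040 nm, and confirm that it persists in mature cells. Revisit every two or three days once cells enlarge. For current mice, try extra frame averaging at the saved coordinates, then use registered histology. Recording calcium during myelination will probably need a brighter, membrane-targeted GCaMP validated in sheaths.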